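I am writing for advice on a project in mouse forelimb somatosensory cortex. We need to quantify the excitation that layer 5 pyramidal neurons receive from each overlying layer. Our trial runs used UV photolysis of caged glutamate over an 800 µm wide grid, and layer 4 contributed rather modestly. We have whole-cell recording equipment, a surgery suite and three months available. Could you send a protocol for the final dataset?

An EPSC enters your map only when a flash makes a presynaptic neuron spike. That flash also excites parvalbumin (PV) interneurons, which fire sooner and apparently cancel some of those spikes. Roughly a third of the input may be hidden, unevenly across layers. Clamping at chloride reversal cannot retrieve it, GABA-B blockers spare this fast inhibition, and GABA-A blockers cause epileptiform activity. Silence PV cells briefly instead.

1. Inject Cre-dependent eNpHR3.0 halorhodopsin virus into PV-Cre mice 2–4 weeks ahead. Confirm grid coverage, since expression spreads only 0.5–1 mm.
2. Use room-temperature ACSF with 2 mM calcium, 2 mM magnesium, 100 µM MNI-glutamate and 50 µM D-AP5. Record near −60 mV with a cesium gluconate internal.
3. Begin with 355 nm, 50 mW pulses lasting 0.3–0.8 ms. Visit sites 100 µm apart pseudorandomly, one every 5 seconds.
4. Add full-field 593 nm light through a dichroic that reflects yellow and passes UV, from 7 ms before to 60 ms after each flash. Crucially, set its intensity to abolish evoked spikes in cell-attached recordings from labeled PV cells.
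5. Map every neuron with and without yellow light.
6. Sum EPSC amplitudes with onsets at 3–25 ms, excluding earlier direct responses. Subtract spontaneous rate × mean amplitude × 22 ms.
7. Estimate connectivity from silenced maps and report each layer's silenced-to-control ratio. Measure any spike counts used for normalization under matching illumination.

As a check, record IPSCs near −5 mV. Those beginning at 2–10 ms should fall by roughly half or more, with later ones largely spared. The EPSC rate should return to baseline within about 10 ms of the flash, and a prolonged rise suggests polysynaptic recruitment.

The evidence is limited and the mechanism inferred, so rely on your own ratios. Incomplete expression, other interneurons and severed axons mean that silenced maps remain lower bounds.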